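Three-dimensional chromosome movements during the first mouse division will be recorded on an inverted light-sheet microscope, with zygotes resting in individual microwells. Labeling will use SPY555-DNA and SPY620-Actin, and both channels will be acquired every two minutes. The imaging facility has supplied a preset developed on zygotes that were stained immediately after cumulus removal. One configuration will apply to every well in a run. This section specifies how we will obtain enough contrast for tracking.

Embryos for tracking will have the zona pellucida removed before labeling. Gentler illumination does not correct weak staining, and removal reportedly gives much more signal even with these small dyes.

We will dissolve the zona in acid Tyrode's under constant observation and immediately rinse through several KSOM drops. Zygotes will then spend 1.5 hours, without oil, in 500 µL KSOM with 1:1,000 SPY555-DNA and 1:2,000 SPY620-Actin at 37°C in humidified 5% CO₂. Washing and loading will use both dyes at 1:1,500, with mineral oil added afterward.

The facility preset came from intact embryos and may saturate ours. We will pilot both preparations, set the shared exposure on the brighter one with headroom for condensed chromosomes, and confirm that the dimmer remains measurable.

Since only one laboratory has described the effect, without quantifying it, we will report zona-free divided by intact intensity for each channel after background subtraction. That difference will not be interpreted biologically. Unstained intact and zona-free controls will provide reference mitotic timing and cleavage.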